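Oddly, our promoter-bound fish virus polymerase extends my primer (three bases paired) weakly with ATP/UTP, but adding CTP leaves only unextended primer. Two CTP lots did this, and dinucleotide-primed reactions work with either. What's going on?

My best bet is that your primer pairs one base too far, and CTP outcompetes it. Tilapia lake virus polymerase, for example, holds template base 2 (from the 3′ end) in the incoming nucleotide (+1) site and base 3 in a separate pocket, so a primer with three matches seats poorly. It can extend weakly with ATP/UTP, but CTP pairs with base 2 and probably takes its place. A dinucleotide fits the initiation site well and is often used at high concentration, so it would compete better.

Your enzyme may seat its template differently, so check that base 2 is G, then compare primers with two and three matches, keeping the rest constant. Test each with ATP/UTP, then with CTP added, then with all four NTPs. The two-match product should lengthen rather than vanish.

CTP could also allow de novo initiation, making unlabelled products that occupy the template. Run ATP/UTP reactions with and without CTP, using an alpha-labelled NTP and no primer. Use a 20 to 25% urea gel and keep the shortest products on it. Products that appear only with CTP would support this, but blank lanes do not exclude competition, since CTP can bind without making RNA.

If you must keep your primer, preincubate it with the promoter-bound enzyme, allow 10 to 15 minutes with ATP/UTP, and then add CTP. Also try CTP at 1, 10 and 100 µM and five to ten times more primer. If that fails, use a capped primer if this is a cap-snatching enzyme, or stay with dinucleotide priming. Extra pairing is unlikely to help.

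Bad CTP is unlikely, given that both lots support the dinucleotide reaction. Magnesium depletion is worth considering only if total NTP approaches your magnesium concentration, and adding equimolar magnesium with the CTP will settle that.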